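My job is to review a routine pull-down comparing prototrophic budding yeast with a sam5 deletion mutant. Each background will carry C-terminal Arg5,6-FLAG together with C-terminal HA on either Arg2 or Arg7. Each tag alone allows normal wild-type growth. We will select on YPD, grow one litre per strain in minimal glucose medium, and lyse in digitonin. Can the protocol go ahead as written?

Every strain will have two appendages in one enzyme assembly, while the reassurance comes from single tags in one background. Appendages can block or create contacts beyond the one under study. A capture tag on an RNA-binding probe, for example, can preserve target recovery yet bring down unrelated RNA, probably by binding it weakly. I could similarly preserve the contact I know about and disturb the rest. I might then lose cultures, or mistake tag damage for an effect of Sam5 on the native complex.

The protocol needs a growth test first. Tagged Arg2 with tagged Arg5,6 can make otherwise wild-type cells require arginine, even though cleavage should leave the Arg2-binding kinase untagged. Deleting SAM5 relieves that, but makes the Arg7 pair fail. A weakened assembly is the probable explanation, though the evidence is limited to plate growth.

I will spot washed untagged, single-tagged and double-tagged cells of both backgrounds, in tenfold dilutions from OD 0.5, on rich medium, minimal medium, and minimal medium with 1 mM arginine. Wherever a pair needs arginine, I will move or replace a tag and retest in both backgrounds before growing litres.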